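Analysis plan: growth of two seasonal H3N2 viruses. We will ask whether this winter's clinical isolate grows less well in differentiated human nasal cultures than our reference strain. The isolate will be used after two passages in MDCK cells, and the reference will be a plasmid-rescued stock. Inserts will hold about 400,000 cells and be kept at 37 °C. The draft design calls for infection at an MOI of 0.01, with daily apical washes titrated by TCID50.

We will expand the design to MOIs of 0.001, 0.01 and 0.1, with the primary comparison at 0.001. In these cultures, a passaged isolate can trail a rescued virus at the two higher doses and still equal it at the lowest. A result at 0.01 alone could therefore misrank the strains.

Each virus will receive three inserts per dose. The inoculum will be the MOI multiplied by the counted cells, giving 400, 4,000 or 40,000 TCID50 for 400,000 cells.

We will first overlay each virus's own curves to look for flattening as the dose rises, and then compare the viruses at each dose. These plots will establish whether a gap depends on dose, without identifying its source.

A deficit confined to higher doses will trigger a second experiment. Our isolate stock will run beside an independently prepared, sequence-matched stock at 0.001 and the affected dose, with three inserts each. If ours alone lags, and only at the higher dose, we will continue at 0.001 or replace it. We will report generally poorer growth of the isolate only if the gap also appears at 0.001.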